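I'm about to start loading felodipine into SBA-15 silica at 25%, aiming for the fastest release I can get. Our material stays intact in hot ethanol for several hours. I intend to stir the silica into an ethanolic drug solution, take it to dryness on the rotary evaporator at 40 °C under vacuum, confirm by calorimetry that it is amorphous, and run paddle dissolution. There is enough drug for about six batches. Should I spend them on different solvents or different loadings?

Spend the first two on how you remove the solvent. In some drug-loaded silicas, cool vacuum evaporation gives markedly slower release than atmospheric boiling, and this can matter more than the solvent. Whether felodipine in SBA-15 behaves that way is unknown, so compare them directly.

1. Make one double-sized suspension and divide it equally.
2. Boil one half at atmospheric pressure until the visible liquid is gone. Evaporate the other at 40 °C under vacuum.
3. Give both the same final vacuum drying.
4. Run dissolution in triplicate under non-sink conditions, sampling between 5 and 120 minutes. Calorimetry cannot replace this, as an almost fully amorphous powder may still be slow.
5. Square the difference in mean percent released at each time, and average those squares to get D. Then calculate f2 = 50 log10[100/√(1 + D)].

If the boiled half is faster and f2 falls below 50, adopt boiling, and measure release and crystallinity again after storage. Otherwise, keep the cool process and put your remaining batches into solvents and loadings.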